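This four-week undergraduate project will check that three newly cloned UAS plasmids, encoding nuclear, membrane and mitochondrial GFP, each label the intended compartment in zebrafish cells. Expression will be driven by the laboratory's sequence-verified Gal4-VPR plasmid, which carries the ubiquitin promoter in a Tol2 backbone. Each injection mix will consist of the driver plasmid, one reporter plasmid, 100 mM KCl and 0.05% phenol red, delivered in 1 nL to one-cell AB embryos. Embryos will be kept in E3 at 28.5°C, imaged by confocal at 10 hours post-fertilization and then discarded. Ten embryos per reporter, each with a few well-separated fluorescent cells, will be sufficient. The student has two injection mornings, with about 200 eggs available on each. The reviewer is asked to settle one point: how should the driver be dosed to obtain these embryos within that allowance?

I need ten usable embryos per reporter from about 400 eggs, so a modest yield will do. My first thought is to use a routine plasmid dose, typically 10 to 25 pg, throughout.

Gal4-VPR is a very strong activator on a ubiquitous promoter, though, so how widely and for how long will these embryos express it? The Tol2 backbone suggests integration and lasting expression, but that requires transposase, and the mix contains only two plasmids, KCl and phenol red. The DNA should stay largely episomal and reach a patchy subset of cells, which suits my need for separated ones. Zygotic transcription begins at around three hours, so exposure lasts about seven before the embryos are imaged and discarded. Whether they would have become healthy larvae has no bearing on the result.

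That short window also gives me a reason not to dilute the driver to a trace. Gal4 must accumulate, and GFP must then be made and mature, so a very low dose risks blank embryos and an unfair verdict on a good clone.

I would inject 10 pg of driver with 15 pg of reporter in each 1 nL, into about 60 eggs per reporter on the first morning. One usable embryo in six would finish the job, with the second morning still in reserve. Because excess GFP can overwhelm targeting, I would read the compartment from moderately bright cells. I am fairly confident that this routine dose will be enough.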